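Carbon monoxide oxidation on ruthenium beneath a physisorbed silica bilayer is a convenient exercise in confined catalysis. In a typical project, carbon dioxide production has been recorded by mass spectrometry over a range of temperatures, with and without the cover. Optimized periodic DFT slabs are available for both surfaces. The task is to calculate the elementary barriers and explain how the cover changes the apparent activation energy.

Compute every step twice, once with the silica fully relaxed and once with each film atom's x and y held at their initial values while z relaxes. The sheet's alignment over the metal is unknown and can alter individual barriers by something like 0.7 eV. A frozen sheet conceals that dependence and probably exaggerates repulsion. Include reactant entry and product escape through the film, and never mix energies between series. Solve the kinetics for each, since even a large barrier shift may leave the overall rate unchanged. Accept shared conclusions and give the rest as ranges.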